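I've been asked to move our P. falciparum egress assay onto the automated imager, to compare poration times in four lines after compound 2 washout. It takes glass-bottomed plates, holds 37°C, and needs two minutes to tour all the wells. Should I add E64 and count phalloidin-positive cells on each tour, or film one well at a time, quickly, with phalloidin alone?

The tour is convenient, but it depends on a reagent acting on the machinery I'm timing, controls included. Anything that touches a working system may reset its baseline. SiR-actin does this in HeLa cells: added to show their shape, it can make them bleb, probably by stabilising filaments, while they divide on schedule.

Likewise, cells that porate under E64 needn't porate punctually. For unknown reasons, it can make vacuole rupture and poration take about twice as long and shrink differences between lines. I could end up calling four different lines alike. Reports from other labs are mixed, so I must check on this instrument.

I'll film single wells without E64. Each gets the same five-hour hold and its own washout, with filming under way by 4.5 minutes. A 30-minute pilot will set the window. Cells already burst in the first frame stay in, recorded as bursting by then. E64 gets separate wells, filmed identically, which should reveal whether it shifts the times or the gaps between lines.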